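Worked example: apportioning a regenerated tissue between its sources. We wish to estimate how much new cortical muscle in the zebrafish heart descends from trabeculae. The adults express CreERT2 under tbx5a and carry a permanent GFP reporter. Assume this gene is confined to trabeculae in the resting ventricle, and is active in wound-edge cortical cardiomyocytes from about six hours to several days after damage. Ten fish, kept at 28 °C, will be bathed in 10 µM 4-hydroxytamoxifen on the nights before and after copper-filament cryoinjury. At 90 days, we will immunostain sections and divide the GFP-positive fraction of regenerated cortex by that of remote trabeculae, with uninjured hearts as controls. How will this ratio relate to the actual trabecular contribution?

At first sight, the ratio gives the trabecular contribution, with the denominator correcting for incomplete recombination. If 60% of remote trabeculae and 30% of new cortex are green, half the cortex would be assigned to trabeculae.

This requires labelling to end before any cortical cell expresses CreERT2. However, the second bath falls when wound-edge cortical cells are switching on tbx5a, and drug retained from the first may also still be active at six hours. These cells will be permanently labelled, and they are well placed to proliferate and rebuild the wall. Green cortex could therefore appear even if trabeculae contributed nothing. Uninjured controls will miss this because they lack the induction, and the remote denominator cannot correct for it.

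We should give both baths well before injury, allow a washout of a week or two, and check that wound-edge cortex is unlabelled in the first days after damage. With the schedule as written, the ratio will overestimate the trabecular contribution by an unknown and potentially large amount.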